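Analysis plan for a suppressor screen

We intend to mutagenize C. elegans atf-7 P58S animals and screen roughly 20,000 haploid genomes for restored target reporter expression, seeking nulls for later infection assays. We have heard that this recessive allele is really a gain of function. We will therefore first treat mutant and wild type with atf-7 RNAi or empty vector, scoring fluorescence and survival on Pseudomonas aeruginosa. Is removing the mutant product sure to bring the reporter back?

Yes, provided the knockdown is effective. P58S actively holds target expression down, and depleting it restores the reporter. Survival improves only partly in the mutant and worsens in treated wild type, so we will analyze the two readouts separately. An unchanged reporter will prompt a check of depletion. The screen may yield an intragenic null, although that number of genomes does not guarantee one. Any nulls will be assayed with and without infection, since they keep roughly normal basal expression but lose induction. We will start mutagenesis only after seeing reporter recovery.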